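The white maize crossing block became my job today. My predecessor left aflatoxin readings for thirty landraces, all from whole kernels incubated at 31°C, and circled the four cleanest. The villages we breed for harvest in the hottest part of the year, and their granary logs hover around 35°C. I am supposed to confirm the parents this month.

Those circles only tell me what resists at 31°C. At granary temperature, a resistant landrace can become as contaminated as a susceptible one, because the mould keeps making toxin while the kernel's protection may give way. How often this happens is unknown, so I must test ours. I'll assay viable kernels of all four, plus checks, at 31°C and 35°C together, changing nothing else. Each gets judged on its worse mean toxin level, and the lowest wins. Should all four collapse in the heat, I need other parents.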